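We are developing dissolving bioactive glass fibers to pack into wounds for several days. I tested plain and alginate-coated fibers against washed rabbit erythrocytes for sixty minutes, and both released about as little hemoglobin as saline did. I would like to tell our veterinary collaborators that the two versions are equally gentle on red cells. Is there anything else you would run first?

Run a 24-hour incubation first. Dissolving glass keeps changing the medium, so fibers that match at sixty minutes may diverge widely overnight. This is unconfirmed for your material, so test it directly.

Incubate separate, equally loaded triplicates at 37 °C for 1 and 24 hours. Give each time its own saline control, water-lysed control and cell-free fiber blanks, since cells also deteriorate unaided. From blank-corrected supernatant absorbances, calculate hemolysis (%) = 100 × (sample − saline)/(water − saline). Report both times and compare fibers on the later one. Meanwhile, say only that no hemolysis was detected at one hour.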